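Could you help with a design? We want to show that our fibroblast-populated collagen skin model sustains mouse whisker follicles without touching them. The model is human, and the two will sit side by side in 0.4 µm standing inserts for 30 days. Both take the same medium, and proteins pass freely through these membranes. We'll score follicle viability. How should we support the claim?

You needn't fear that the signal will be blocked, given that proteins cross your membranes. I'd focus on the month that motile cells will spend near their target. Populations that start apart may not finish apart, and any help delivered by touch then looks like action at a distance. Your follicles could thrive while wrapped in skin fibroblasts, and viability scores would never tell you.

Those cells can get into an adjacent insert in roughly three weeks and envelop what's there, despite the fine membranes. How is unknown, and not every lab sees it, so make verifying separation part of the experiment.

Give the fibroblasts a stable fluorescent label before casting the gels. Look at floors, walls and follicles at least weekly, noting whether any benefit precedes the arrival of labeled cells. On day 30, image before rinsing, and test the follicles for the label against source tissue and unexposed follicles. Also give separate follicles filtered conditioned medium: a benefit would support your claim, though failure wouldn't refute it. If separation goes unverified, report any improvement as an effect of co-culture, with contact not excluded.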